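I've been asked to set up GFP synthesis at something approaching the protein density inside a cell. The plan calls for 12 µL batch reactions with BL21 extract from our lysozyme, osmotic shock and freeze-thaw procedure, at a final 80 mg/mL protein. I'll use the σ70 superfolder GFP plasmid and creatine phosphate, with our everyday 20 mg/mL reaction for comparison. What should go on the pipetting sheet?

My habit would be to swap water for extract and leave everything else alone, but that would cost me roughly 80% of the everyday yield. The more extract there is, the higher the best nucleoside triphosphate concentration becomes. I think quicker consumption of nucleotides is the likeliest reason, although the extra triphosphates could also be helping by tying up magnesium.

So I need two mixes. The everyday one keeps ATP and GTP at 1.0 mM each and CTP and UTP at 0.67 mM each, since more would suppress it. The dense one gets twice that, which lifts its output about threefold. There is no benefit in going to three times the dose.

I should warn the group that this will give us a working dense reaction with little or no advantage in yield. I also can't trust raw fluorescence through so much glowing extract, so I'll measure the GFP band from unboiled samples on SDS-PAGE against purified standards.

The sheet will have two columns, with doubled nucleotides in the 80 mg/mL column only.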